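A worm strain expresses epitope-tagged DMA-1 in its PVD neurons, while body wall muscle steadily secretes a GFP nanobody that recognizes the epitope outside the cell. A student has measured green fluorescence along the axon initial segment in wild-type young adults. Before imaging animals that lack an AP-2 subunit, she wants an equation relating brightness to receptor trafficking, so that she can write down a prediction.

Follow the label. Let S be surface fluorescence and k the internalization rate constant. Bound nanobody accompanies DMA-1 inward, feeding internal fluorescence I at rate kS. Quenching, degradation and export take time, giving that fluorescence an effective lifetime T:

dI/dt = kS − I/T.

Secretion keeps the surface labeled, so at steady state I = kTS, and the microscope records

F = S(1 + kT).

Equating brightness with surface receptor silently assumes that kT is negligible. After a complete block, the internal pool eventually empties, leaving a new surface signal S′. Therefore

F(blocked)/F(wild type) = (S′/S)/(1 + kT).

If kT were 4, surface signal would have to rise fivefold merely to break even. When the internal pool dominates, predict dimmer AP-2 mutants with fewer puncta.

Internal dominance is inferred for DMA-1, so estimate kT = I/S yourself from summed punctate divided by summed diffuse fluorescence in wild type. Check those assignments with AP-2 and RAB-7 overlap, and by photobleaching directly tagged receptor, since isolated vesicles recover poorly. If kT proves small, the mutant may brighten.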